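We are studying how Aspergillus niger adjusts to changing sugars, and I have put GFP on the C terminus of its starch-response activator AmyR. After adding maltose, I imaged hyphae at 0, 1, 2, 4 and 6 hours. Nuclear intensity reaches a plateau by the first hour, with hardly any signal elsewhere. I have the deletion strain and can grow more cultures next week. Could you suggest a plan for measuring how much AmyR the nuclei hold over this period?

Repeat the series with a matched anti-GFP Western blot. GFP is hard to digest and may keep fluorescing after AmyR is gone, so your plateau could cover a decline. Empty cytoplasm does not settle this. Free GFP passes through nuclear pores in many organisms, but appears to cross poorly in Trichoderma reesei. That evidence is limited, so check your own fungus.

1. Confirm that the fusion complements your deletion strain, and test an N-terminal version too. The wrong orientation can weaken both function and signal.
2. At every time point, take images and immediately freeze mycelium from the same flask. Extract cold with protease inhibitors.
3. Load about 20 µg of protein per lane. Keep the membrane whole from the full-length fusion down to free GFP at about 27 kDa. Separating these forms is the decisive step.
4. Include an untagged strain and a much smaller load from a strain expressing only GFP. Image that strain to see whether GFP equilibrates between nucleus and cytoplasm. Process a stable fusion alongside to detect breakdown during extraction.
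5. Quantify unsaturated bands. Plot the loading-normalized full-length signal and the intact fraction, which is the full-length signal divided by the sum of all GFP-specific bands.
6. If that fraction stays high, brightness is a reasonable proxy. If it drops, take abundance from the full-length band. Since you want nuclear amounts, blot nuclear fractions as well.
7. Compare the results with amylase transcripts. To test turnover, add cycloheximide, starting around 50 µM, and see whether the full-length band fades faster than the fluorescence.

Very early images may underestimate AmyR, because new GFP needs roughly 30 minutes to mature. The size of any later overestimate cannot be predicted, and some fusions remain intact. For now, report that nuclear GFP fluorescence persisted and that intact AmyR is undetermined and could have fallen.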